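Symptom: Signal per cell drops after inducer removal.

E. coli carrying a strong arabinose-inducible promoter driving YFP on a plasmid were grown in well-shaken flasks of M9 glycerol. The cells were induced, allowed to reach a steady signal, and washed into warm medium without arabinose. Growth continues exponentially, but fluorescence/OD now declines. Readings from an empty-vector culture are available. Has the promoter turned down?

Compare the rate of the decline with the growth rate. First subtract the empty-vector fluorescence/OD from each sample's ratio to obtain c. Over the interval where ln(OD) is linear in time, fit its slope μ, then fit the slope s of ln(c). Net fluorescence production per biomass is c(μ + s).

A falling ratio can mislead when the flavin-binding reporters EcFbFP or PpFbFP are strongly expressed in E. coli in minimal medium, especially on glycerol. Their signal can sink under a steady promoter, partly through degradation and possibly through flavin shortage. This construct uses YFP, which is stable, needs no flavin, and has the oxygen it requires in shaken flasks. No second reporter or Western blot is called for.

Read the decline as reduced expression from the promoter. If c halves with each doubling, s is near −μ and production has essentially stopped. A gentler fall means that some production continues. Allow a short delay after the wash, because YFP that was already made takes time to mature.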